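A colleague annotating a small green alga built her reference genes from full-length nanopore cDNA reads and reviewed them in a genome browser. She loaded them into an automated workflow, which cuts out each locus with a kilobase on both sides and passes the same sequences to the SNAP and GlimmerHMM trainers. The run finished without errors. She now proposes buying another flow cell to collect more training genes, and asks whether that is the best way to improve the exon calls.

Before paying for more reads, she should vary how much DNA the workflow cuts out around each locus. However the genes were verified, those margins teach the finders what intergenic sequence looks like. A kilobase in place of 250 bases can take as much as ten points or so off SNAP's exon sensitivity and specificity, enough to erase the gain from several times as many genes. GlimmerHMM tends to hold steady or benefit a little, so a common input can quietly handicap one program.

She should put aside one chromosome's genes for a final test and another group for tuning. She can then extract the remainder with margins of 250, 500 and 1,000 bases, adjusting exon coordinates and checking that every locus survives. After training all six models, she should count exons with both boundaries right, looking only between each tuning gene's start and stop codons. Each trainer then gets its own winning extraction.

The evidence is narrow and her alga may prefer other lengths. If she does add genes, she should rerun the comparison, because the penalty can grow with the training set.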